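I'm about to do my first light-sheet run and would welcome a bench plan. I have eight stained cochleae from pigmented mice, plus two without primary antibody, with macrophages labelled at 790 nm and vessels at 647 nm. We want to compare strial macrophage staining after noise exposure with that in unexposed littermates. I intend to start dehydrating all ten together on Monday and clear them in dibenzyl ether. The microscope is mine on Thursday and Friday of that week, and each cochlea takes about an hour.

With all ten imaged by Friday, none will have spent more than about three days in dibenzyl ether, so clear them together as you propose. Trouble comes when cochleae sit in it for over a week or two. The stria then develops nonspecific fluorescence in both your channels, above all at 790 nm, which can swamp real labelling although the dyes remain intact. That would call for separate batches or ethyl cinnamate clearing. Your run ends well before then and needs neither.

Before Monday, tidy away extra bone and vessels. Mount each cochlea in 1% low-melt agarose, oriented so that the modiolus will be perpendicular to the optical path. Use a stationary rack all week, since rocking or shaking can break the organ of Corti.

On Monday, pass the blocks through 20, 40, 60, 80 and 100% ethanol at one hour per step, turning the tubes over now and then. Replace the last bath with fresh 100% ethanol and leave it overnight.

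On Tuesday, work in the fume hood. Incubate for three hours in two volumes of dichloromethane to one of ethanol, then wash twice in pure dichloromethane for 15 minutes each. Move the blocks into dibenzyl ether and shield them from light. They should be clear by Wednesday.

On Thursday and Friday, image at fixed settings, mixing exposed and unexposed samples across both days and including one no-primary control each day. Should the facility fill its chamber with ethyl cinnamate, give each block at least an hour in that first.

For the analysis, outline the stria in matching turns while blind to treatment, apply your normal background subtraction, and compare the groups by animal. Inspect the controls in each channel as you would for any antibody experiment. If they are dim, you can read the strial signal as staining in the usual way.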